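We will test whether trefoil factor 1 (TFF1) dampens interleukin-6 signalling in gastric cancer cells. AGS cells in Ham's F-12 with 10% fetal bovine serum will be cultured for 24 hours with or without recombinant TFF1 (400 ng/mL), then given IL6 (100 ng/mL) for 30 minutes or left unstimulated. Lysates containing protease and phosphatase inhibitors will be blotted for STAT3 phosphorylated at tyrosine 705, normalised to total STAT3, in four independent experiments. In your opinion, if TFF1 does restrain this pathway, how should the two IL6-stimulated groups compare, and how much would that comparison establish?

Let's follow the signal. IL6 engages its receptor and gp130, and JAK kinases then phosphorylate STAT3 at tyrosine 705. Thirty minutes is near the usual peak, so our readout sits directly on the pathway, and normalising to total STAT3 accounts for changes in its abundance over the 24-hour pretreatment.

Could 100 ng/mL of IL6 overwhelm the inhibition? It is a strong dose and could mask a small shift in sensitivity. However, reduced receptor availability or kinase activity should still lower the response, so this mainly limits what we could conclude from a negative result. Could serum or the cells' own cytokines raise the baseline? That would matter if it left little room for induction, but AGS cells generally respond well to IL6, both groups share the same serum, and our unstimulated groups show any baseline shift directly.

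If TFF1 restrains the pathway, we should therefore see a lower ratio of phosphorylated to total STAT3 with TFF1 plus IL6 than with IL6 alone, probably still above the unstimulated level. The rise over each group's own baseline should also be smaller. That would establish that added TFF1 reduces IL6-induced STAT3 phosphorylation in AGS cells at this dose and time. It would not identify the step affected, show that TFF1 acts directly, or demonstrate reduced target gene transcription or tumour growth. The design is sound for the question we are asking.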